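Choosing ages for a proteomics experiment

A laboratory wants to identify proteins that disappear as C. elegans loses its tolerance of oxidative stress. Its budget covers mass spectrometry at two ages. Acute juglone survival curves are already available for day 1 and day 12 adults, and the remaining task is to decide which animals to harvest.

The only young sample is day 1, which may precede peak resistance. Juglone survival can crest near day 3, with day 1 below even day 12. Before harvesting, assay days 1, 3, 5, 8 and 12 on juglone, paraquat and heat, since laboratories report conflicting trends. Then collect the confirmed peak and a clearly weaker later age. Greater juglone uptake on day 1 remains untested, and early gains may be real protection: resistance can grow until roughly day 6 at 42°C and day 10 in severe peroxide, the latter despite impaired feeding.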